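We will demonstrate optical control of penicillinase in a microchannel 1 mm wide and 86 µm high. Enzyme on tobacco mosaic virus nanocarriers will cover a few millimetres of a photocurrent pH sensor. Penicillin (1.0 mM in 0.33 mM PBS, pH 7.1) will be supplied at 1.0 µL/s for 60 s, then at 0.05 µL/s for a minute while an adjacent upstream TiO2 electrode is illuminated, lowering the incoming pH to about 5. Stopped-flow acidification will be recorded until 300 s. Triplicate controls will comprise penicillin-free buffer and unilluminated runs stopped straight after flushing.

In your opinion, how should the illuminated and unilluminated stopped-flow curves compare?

Only the illuminated runs include the slow-flow minute, during which the enzyme could accumulate protons or consume substrate. However, a 3 mm stretch of channel holds roughly 0.26 µL, so even at 0.05 µL/s it is renewed about every five seconds. That allows only seconds' worth of reaction, against three minutes or more without flow, and should give just a small starting offset.

Aligned at the moment flow stops, the unilluminated curves should fall promptly from about pH 7.1, flattening as acid slows the enzyme. The illuminated curves should start near pH 5, well below penicillinase's optimum, and show slower, smaller further acidification. That difference can reasonably be credited to the electrode.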